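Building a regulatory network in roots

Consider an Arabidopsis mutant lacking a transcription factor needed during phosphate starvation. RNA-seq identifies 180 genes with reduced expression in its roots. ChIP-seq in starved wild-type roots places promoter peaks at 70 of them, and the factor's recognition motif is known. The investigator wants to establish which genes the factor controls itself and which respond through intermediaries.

Assigning the other 110 genes to intermediaries assumes that ChIP sees every occupied site. Yet recovery requires both successful crosslinking and antibody access. Losses reach about a third for one yeast factor, often near transcription starts, while certain mammalian factors are missed mainly in closed chromatin. These patterns may not transfer to plants, so check how many independently established targets your peaks include.

1. Consult another high-quality ChIP dataset, which may restore many sites. Absence from both still leaves binding possible.
2. Search all 180 promoters for the motif, continuing just past each start site.
3. Label genes with a peak over a motif likely direct, and genes with neither likely indirect.
4. Retain genes with only a motif as candidates, putting proximal motifs and phosphate-response genes first. Short motifs also arise by chance.
5. Test candidates without crosslinking or antibodies. For motifs with adjacent pyrimidines, map UV-induced dimers in replicate tissue and naked DNA samples, normalize to total dipyrimidine reads, and compare each position. Binding can raise or lower damage, and its signature should vanish in the mutant.

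Weak footprints can escape detection, and occupancy alone does not prove regulation. Mutating the motif tests its contribution to expression.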